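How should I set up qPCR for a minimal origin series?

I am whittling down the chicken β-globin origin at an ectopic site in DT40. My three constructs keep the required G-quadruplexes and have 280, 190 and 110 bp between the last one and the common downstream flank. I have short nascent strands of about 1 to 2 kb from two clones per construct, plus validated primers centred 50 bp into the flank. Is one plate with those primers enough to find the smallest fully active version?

No, because those primers would sample your origins at 330, 240 and 160 bp from the last motif. Strands of that length still give a peaked profile, and this spread can be worth about twofold. Your smallest construct could lose half its activity and still look intact.

Keep your pair for the longest construct. For the others, use midpoint = D − L, where D is 330 bp and L is the length between the last motif's 3′ end and the flank. That puts the new midpoints 140 and 220 bp into the flank. Aim within about 20 bp, and make sure the products are insert-specific.

Calibrate each pair on genomic DNA from the relevant line. Report enrichment relative to a strong endogenous origin in the same preparation, adjusted for copy number, and include a background site about 5 kb away.

Neither the twofold estimate nor 330 bp is well established, so run all three pairs on all six clones and plot signal against distance. Overlapping curves suggest equal activity. If a curve shifts or broadens, avoid ranking from one point.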